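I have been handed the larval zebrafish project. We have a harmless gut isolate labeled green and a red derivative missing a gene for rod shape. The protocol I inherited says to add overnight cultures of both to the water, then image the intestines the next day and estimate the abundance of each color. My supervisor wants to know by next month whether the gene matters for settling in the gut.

Above all, I need to add a group of larvae given both strains in exponential phase, alongside the overnight group. A shape mutant can look ordinary once it stops growing. If mine enters the fish that way and divides only after reaching shelter, I could miss a large defect. That explanation is unproven, and the slim evidence comes from mice, so I must test it here.

I will get growth curves to set harvest times, then measure length, width, and branching in the actual inocula. Exposure should be short and equal between groups, since cells may change state in the water. I will match doses by colony counts.

Bigger cells may glow more, so I also need to calibrate the images against plated guts. For each larva, I will divide the calibrated red-to-green ratio by its inoculum's plated ratio, then compare log values between groups, using replicate dishes. Parallel broth competitions will show general costs.

If the groups differ, I will report that the defect depends on inoculum phase.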